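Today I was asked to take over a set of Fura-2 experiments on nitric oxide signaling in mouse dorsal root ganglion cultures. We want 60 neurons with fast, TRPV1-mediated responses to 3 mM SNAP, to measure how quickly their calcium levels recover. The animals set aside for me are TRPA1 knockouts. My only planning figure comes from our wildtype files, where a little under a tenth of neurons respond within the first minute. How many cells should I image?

SNAP traces arise from two channels, with TRPV1 producing the early calcium rises and TRPA1 the later ones. Borrowing a wildtype rate works as long as the channel I want still functions after the other is deleted.

That can fail in TRPV1 knockouts, where the slow TRPA1 component may almost vanish too. My mice lack TRPA1, however, and their TRPV1 is intact. The dependence appears to run only one way, so fast responses should largely survive and I can do the ordinary calculation.

The number of cells is the target divided by the response rate. Allowing for about one responder in fifteen, I need 60 × 15, or 900 neurons, drawn from several mice. I will apply SNAP for five minutes, place the threshold in the first trough beyond the background peak of fold changes, and keep cells that start rising within about a minute.

Labs do not all agree about how these channels interact, so I will check frequency and response size on the first coverslips as collection gets under way.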